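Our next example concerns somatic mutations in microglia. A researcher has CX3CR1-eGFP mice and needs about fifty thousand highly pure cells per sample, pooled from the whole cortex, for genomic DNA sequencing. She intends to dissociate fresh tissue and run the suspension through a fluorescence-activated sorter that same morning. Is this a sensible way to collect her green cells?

A snap verdict that she needs sucrose-treated tissue and laser capture would commit her to picking thousands of cells for no benefit. That preparation is useful when you must see eGFP in frozen, dehydrated sections and recover RNA afterwards, since plain freezing tends to leave weak fluorescence and fixation generally damages RNA. But her cells reach the sorter alive, never frozen or dehydrated. She is reading DNA from the whole cortex, so neither cell position nor expression changes during dissociation matter. She should dissociate as planned and sort live, single, eGFP-positive cells.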